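In photocrosslinked 10% gelatin methacryloyl (GelMA) discs 3 mm wide and 1 mm thick, calcium-alginate particles made from as-supplied alginate of about 170 kDa leave alginate behind even after two days in citrate. Free gels of the same material dissolve within 20 minutes, so testing those would wrongly suggest that your pore template washes out. Alginate heat-shortened to about 16 kDa clears from such discs in 48 hours, as judged by fluorescence.

The likely explanation is that the GelMA network holds back long chains, though heating may also change the particles' size or strength.

Results differ between labs, so check your own gel first. Cast it at your real size with particles of fluorescein-labeled as-supplied alginate, alongside an alginate-free blank. Confirm that the labeled gel starts clearly brighter, leach both as planned, and image their centers again at the same settings. If the signal falls to the blank, keep your alginate. If it persists and residue matters, repeat with shortened alginate:

1. Stir 20 mg/mL aqueous sodium alginate, covered, at 80 °C for three days.
2. Dialyze against water with a 3.5 kDa cutoff and freeze-dry. Label some for the check.
3. Redissolve at 20 mg/mL and gel in 13 mg/mL calcium chloride. Blend for 30 seconds, centrifuge at 1,000 rpm for five minutes and discard the supernatant.
4. Mix 16 g of wet particles per gram of dry GelMA into 10% w/v GelMA containing LAP photoinitiator (2 mol% of the crosslinkable groups).
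5. Cast, chill at 5 °C for 15 minutes and crosslink for ten minutes at 365 nm and 10 mW/cm².
6. Leach cell-free gels in 55 mM sodium citrate in phosphate-buffered saline at 37 °C for 48 hours, then rinse.

Expect a gel over tenfold softer than solid GelMA.

With embedded cells, shortened alginate and a 20-minute leach are workable. Residue remains, but vessel growth is still better than in solid GelMA. Forty minutes temporarily sets back human umbilical vein endothelial cells in dishes, but the limit for embedded cells isn't established.

Shortening is unnecessary for dissolving free gels or when the alginate is meant to stay. Clearance isn't established for other alginates, denser or larger constructs, other covalent gels or other chelators such as EDTA, so run the same check there.

If only shortened alginate clears, switch to it. If neither clears, first try a thinner gel or a longer cell-free leach and recheck. If unacceptable residue persists, choose another pore template.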